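Particles that travel together tend to be counted as one kind. In macrophage-like cells infected with mycobacteria, the cell-death protein gasdermin D can yield two fragments of almost equal size. Only one matches the pore-forming fragment, so measuring the pair as a single band overstates activation.

Likewise, a protein of six subunits can emerge from a size-exclusion column where four are expected, because elution depends on shape and dissociation as well as mass. In both cases, position seems to confirm an identity that it cannot establish.

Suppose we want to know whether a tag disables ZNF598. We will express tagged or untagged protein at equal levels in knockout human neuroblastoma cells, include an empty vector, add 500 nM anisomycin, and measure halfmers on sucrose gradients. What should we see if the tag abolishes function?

The halfmer shoulder corresponds to the band or column peak, and its presumed occupant is an mRNA retaining a 40S subunit after ribosome splitting. But anisomycin generates halfmers even without ZNF598, perhaps through stalled initiation. We should therefore still see shoulders, and could wrongly approve a dead construct.

A longer gel can resolve the gasdermin fragments, whereas a longer spin cannot be counted on to sort halfmers by origin. Report them separately, and score polysomes, 60S and 80S, since ZNF598 loss blunts the shift from the first into both of the others. Measure each as a share of total ribosomal absorbance, subtracting matched unstressed values. A disabled construct should resemble empty vector, losing fewer polysomes and gaining less 60S and 80S than the untagged control.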